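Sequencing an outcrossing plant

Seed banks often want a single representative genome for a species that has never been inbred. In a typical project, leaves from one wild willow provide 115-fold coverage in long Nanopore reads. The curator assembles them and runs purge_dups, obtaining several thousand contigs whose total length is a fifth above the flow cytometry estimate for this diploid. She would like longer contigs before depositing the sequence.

Change the assembler's input, because deleting redundant allelic contigs leaves behind the breaks that their reads caused. With LAST and last-split, map reads against retained contigs and flagged haplotigs together. Remove those belonging to haplotigs, then give the remainder to a fresh Flye run. Continue this cycle until purge_dups detects no haplotigs, adjusting cutoffs as local coverage halves. Save every assembly, since an intermediate one may best combine long contigs with few duplicated BUSCO genes while retaining completeness. Support comes from a few animal genomes, so verify the improvement over one purge.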